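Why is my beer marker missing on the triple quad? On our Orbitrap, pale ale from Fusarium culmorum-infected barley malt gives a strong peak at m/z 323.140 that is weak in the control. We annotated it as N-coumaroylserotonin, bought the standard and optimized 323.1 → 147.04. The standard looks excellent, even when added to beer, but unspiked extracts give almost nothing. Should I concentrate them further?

Before concentrating anything, reopen the Orbitrap fragment spectrum of the ale peak and look for m/z 131.050. That is cinnamoyl, which is 15.995 Da lighter than the coumaroyl ion you are monitoring. In this sort of beer, the marker can carry that oxygen on its amine half instead. It then has the same precursor as coumaroylserotonin and a similar overall spectrum, but your transition misses it.

If 131.050 is there in place of 147.044, switch to 323.1 → 131.05. Try 103.05 and 77.04 as qualifiers, and optimize collision energies by injecting the infected-ale extract. Keep your old transition for a run spiked with the standard. Two peaks at different times, each with its own acyl ion, exclude coumaroylserotonin as the marker. Using the same chromatography, confirm that the new transitions coelute with the Orbitrap feature and are stronger than in the control.

Call it a putative oxygenated cinnamoyl-serotonin derivative and give relative responses, because the amine's structure is unconfirmed. The evidence covers very little barley or fungal diversity, so repeat this check whenever your material changes.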